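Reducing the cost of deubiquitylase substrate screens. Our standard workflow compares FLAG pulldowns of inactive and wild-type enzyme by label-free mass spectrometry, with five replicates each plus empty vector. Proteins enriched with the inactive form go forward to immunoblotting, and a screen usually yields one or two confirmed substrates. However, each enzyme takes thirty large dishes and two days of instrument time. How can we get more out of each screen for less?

I'd drop to three replicates, shrink each pulldown and screen several enzymes together with shared controls. Four enzymes with both forms in triplicate, plus three empty vector samples, need 27 samples instead of 60. At one dish per sample, that is about seven dishes per enzyme.

First, reanalyse two old screens using subsets of three replicates. If the confirmed substrates stay near the top, make the cut. Otherwise, keep four. Then pilot these changes on an enzyme with a known substrate:

- Use 1 to 2 mg of lysate with 10 to 20 µl of magnetic anti-FLAG slurry, since excess beads add background.
- Switch to data-independent acquisition with 30 minute gradients. With fewer samples, this should take roughly six hours per enzyme.
- Compare each bait against unrelated enzymes in the batch, which identifies sticky proteins better than empty vector alone.

To get more substrates at no extra cost, rescore your old screens with each form against empty vector separately. Keep proteins that bind both equally or only wild type, which your filter discards. Substrates recruited outside the active site need not prefer the mutant, and a Cys-to-Ala mutant can even lose a substrate, probably because free ubiquitin plugs its active site.

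Also check which inactive mutation you use. In some deubiquitylases, Cys-to-Ala greatly increases ubiquitin affinity, so the bait can collect unrelated conjugates too. Compare wild type with Ala, Ser and Arg versions in a small pulldown, blotting for ubiquitin and any known substrate. If your mutant brings down strong mono- or di-ubiquitin bands, prioritise the wild-type-only hits. Arg obstructs ubiquitin binding in USPs, so it can be cleaner but may lose trapping.

Before buying antibodies, rank candidates by whether their abundance falls after knockdown or selective inhibition. This takes six extra runs from six-well plates, although it misses nondegradative regulation. Confirm the best by denaturing ubiquitin pulldown.

For enzymes that still yield little, use TurboID if you suspect transient binding, or diGly profiling after brief treatment if a selective inhibitor exists.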